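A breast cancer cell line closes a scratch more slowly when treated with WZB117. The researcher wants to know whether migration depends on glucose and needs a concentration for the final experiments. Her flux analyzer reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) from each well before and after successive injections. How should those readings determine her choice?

Migration can draw on ATP from both glycolysis and respiration. Attributing its loss to one therefore requires showing that the other was spared, which picking the lowest effective, nonlethal dose does not do. In activated primary human CD4+ T cells, WZB117 reduces OCR from 1 µM yet eliminates glycolysis only near 100 µM. We thus need two quantities at every dose.

First, isolate the respiratory effect. Cells in glucose-free medium with glutamine have no glucose import to lose, so a drug-induced fall in OCR must have another cause. Record a baseline there, inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM into separate wells, and follow them for about 25 minutes. Dividing the last reading by baseline cancels cell number, and dividing by the vehicle ratio cancels shared drift:

Retained respiration = (OCR before glucose/baseline OCR) for drug ÷ the same ratio for vehicle.

Next, isolate glycolysis. Inject glucose to 1 g/L and call the rise in acidification ΔECAR. Confirm that 2-deoxyglucose at 4.5 g/L reverses it. Compare time-matched wells, since glucose itself can lower OCR. The drug-to-vehicle ratio gives the fraction remaining, so:

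Glycolytic inhibition = 1 − ΔECAR(drug)/ΔECAR(vehicle).

It follows that a selective dose brings both quantities close to one. Require strong inhibition, with respiration and viability inside vehicle variation across independent cultures. Recheck with the scratch assay's medium and duration, because serum and glucose may shift potency.

Nothing guarantees a solution. If respiration falls first, treat the drug as inhibiting both pathways and test migration by glucose withdrawal and add-back. Also ask whether a respiratory inhibitor, matched to the OCR loss, slows closure equally.

The T cell thresholds rest on limited evidence, and reports elsewhere are mixed, so measure both curves in this line.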